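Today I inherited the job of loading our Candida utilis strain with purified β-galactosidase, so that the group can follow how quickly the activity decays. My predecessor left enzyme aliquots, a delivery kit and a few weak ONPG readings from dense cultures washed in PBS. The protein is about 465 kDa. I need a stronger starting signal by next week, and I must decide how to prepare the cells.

I should use Xfect peptide on intact cells, harvested from YPD below an OD600 of 1 and suspended in 10 mM MES, pH 6.0, with no salt added. My instinct was to make spheroplasts for something so big, but Xfect gets this enzyme in about equally well with the wall present. Digestion would just cost me an afternoon and leave delicate cells. Buffer matters most, and together with younger cultures it should give roughly double or triple the usual PBS signal. Strains may differ, so I will run PBS alongside.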